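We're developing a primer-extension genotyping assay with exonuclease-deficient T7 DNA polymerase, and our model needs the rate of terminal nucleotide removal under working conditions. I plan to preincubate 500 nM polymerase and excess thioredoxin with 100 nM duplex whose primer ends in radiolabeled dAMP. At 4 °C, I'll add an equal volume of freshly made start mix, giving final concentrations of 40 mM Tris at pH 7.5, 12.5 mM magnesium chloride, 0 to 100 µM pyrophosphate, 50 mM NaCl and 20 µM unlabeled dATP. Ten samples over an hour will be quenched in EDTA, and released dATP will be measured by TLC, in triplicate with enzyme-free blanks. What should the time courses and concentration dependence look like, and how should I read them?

If pyrophosphorolysis is the only reaction consuming labeled ends, released dATP should rise as a single exponential toward a common plateau. After mixing, 250 nM polymerase should bind most of the 50 nM duplex. The rate will probably increase almost linearly with pyrophosphate, since 100 µM is likely well below saturation, giving you a second-order constant but no reliable maximum rate or affinity.

Several complications look minor. Magnesium can precipitate pyrophosphate, but low concentrations and a fresh mix limit that risk. Residual exonuclease would release dAMP, which TLC distinguishes from dATP. Pyrophosphate contaminating the dATP would appear as release in the zero-pyrophosphate reaction.

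The unlabeled dATP deserves more attention. It dilutes released label and refills the shortened primer, but it is also a substrate for extending the original primer. If the next template base is T, extension could bury the label almost immediately. Even opposite another base, an hour with excess polymerase and no proofreading may allow appreciable misincorporation, although I cannot predict how much at 4 °C. A mismatched end should resist pyrophosphorolysis, protecting the labeled nucleotide beneath it. Neither the enzyme-free blanks nor TLC would expose this, because extended and unreacted primers both stay at the origin.

With that competition, the curves would level off early, and their plateaus would rise with pyrophosphate. The fitted rate constant would be the sum of removal and extension, so it would overestimate removal and show a positive intercept. The plateaus could easily be mistaken for an equilibrium or inactive complexes.

Before the full series, run the zero and 100 µM time courses on a denaturing gel to look for extended primer. If there is none, use the exponential rates directly. If extension is gradual, estimate removal as the fitted rate multiplied by the fraction of reactive label ultimately released, which equals the normalized initial slope. If it is complete by the first sample, change the next template base before proceeding.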